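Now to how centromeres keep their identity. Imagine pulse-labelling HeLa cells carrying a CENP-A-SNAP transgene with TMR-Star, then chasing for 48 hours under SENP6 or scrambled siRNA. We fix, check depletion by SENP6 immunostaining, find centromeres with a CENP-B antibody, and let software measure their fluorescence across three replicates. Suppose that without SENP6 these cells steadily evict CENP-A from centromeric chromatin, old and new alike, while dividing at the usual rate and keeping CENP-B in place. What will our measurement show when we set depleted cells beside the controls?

TMR-Star covalently marks the CENP-A-SNAP present during the pulse, so the measurement follows a fixed, old pool. In controls, that pool is stably retained and shared between sister centromeres at replication. About two divisions in 48 hours should leave roughly a quarter of the starting signal per centromere. Depleted cells divide equally often, so eviction adds to the same dilution. Loss of new, unlabelled CENP-A is invisible and cannot offset it.

If the conclusion were wrong despite good controls, one unexamined step would be the use of a tagged transgene to represent native CENP-A. Neither scrambled siRNA nor SENP6 staining would reveal a dependence created by the tag or by overexpression. However, both groups carry the same construct, so a general retention defect would affect both. The construct would have to create a specific need for SENP6, which is unlikely given that SNAP-tagged CENP-A normally assembles and persists at centromeres. Even that would only limit extension to the native protein, since eviction in these cells is given. Staining endogenous CENP-A in parental cells would address it.

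Spot detection could also conceal a loss if the software skipped the dimmest centromeres. Here it locates them through CENP-B, which stays in place, so centromeres with little TMR still enter the average. Only a control signal already near background would obscure the comparison, and a roughly fourfold dilution ordinarily leaves measurable foci.

The measurement should therefore show clearly lower centromeric TMR-Star fluorescence in SENP6-depleted cells than in controls across the three replicates, with CENP-B foci preserved. The size of the drop will depend on the eviction rate and how quickly knockdown takes hold. It will correctly report impaired retention of pre-existing CENP-A, while showing the loss of new CENP-A would require a separate quench-chase-pulse experiment.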